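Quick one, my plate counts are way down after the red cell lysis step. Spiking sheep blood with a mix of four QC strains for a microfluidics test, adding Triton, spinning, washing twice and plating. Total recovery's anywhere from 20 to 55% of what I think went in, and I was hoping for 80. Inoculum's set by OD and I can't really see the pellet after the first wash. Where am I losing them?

My bet is that you're aspirating the invisible pellet, though your OD estimate could also be off twofold.

- Plate the inoculum itself and use that as 100%.
- Spin at about 10,000 g for 3 to 5 minutes in low-bind tubes, hinge outwards. Leave 50 to 100 µL behind and try one wash.
- Count each strain separately on differential agar. If one drops, suspect Triton and shorten the exposure or try saponin.
- Vortex well before plating, since clumps count as single colonies.

For one run, plate the spiked blood, lysate, every supernatant and the final pellet, correcting for volume. Colonies in the supernatants mean handling losses, while a drop straight after lysis suggests killing. Three spins at 80% each leave only 51%, so fewer steps should help.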